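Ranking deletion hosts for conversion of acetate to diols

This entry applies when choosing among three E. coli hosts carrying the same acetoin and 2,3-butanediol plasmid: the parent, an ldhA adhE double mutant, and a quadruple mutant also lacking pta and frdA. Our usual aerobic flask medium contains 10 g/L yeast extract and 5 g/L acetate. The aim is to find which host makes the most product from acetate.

1. Replace the usual medium. In the quadruple mutant, yeast extract accounts for practically the whole titer. Raw titers would answer the wrong question, and subtraction alone would leave it almost nothing to score.
2. Prepare defined medium with B vitamins, 5 g/L acetate and one starting dose of 0.88 g/L aspartate. This gives the quadruple mutant about 0.25 g/L net diols. Do not economize, because half as much aspartate largely fails.
3. Grow every host in triplicate with and without acetate. Background still approaches a third of the quadruple mutant's titer, and it must be measured separately for the others.
4. Score each host as acetoin plus butanediol with acetate, minus that sum without it. This credits acetate only with what it adds. The parent is said to make none from acetate.
5. If the double mutant scores poorly, repeat the paired flasks with mixed amino acids. It equals the quadruple mutant in that defined medium, whereas aspartate alone is established for the quadruple mutant.
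6. Take forward the host with the highest reproducible net titer.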